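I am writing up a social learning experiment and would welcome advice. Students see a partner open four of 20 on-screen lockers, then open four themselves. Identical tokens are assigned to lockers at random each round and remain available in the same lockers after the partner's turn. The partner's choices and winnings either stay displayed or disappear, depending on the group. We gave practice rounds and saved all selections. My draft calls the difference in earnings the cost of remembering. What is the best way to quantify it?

The standard analysis compares mean earnings, but it assumes that both groups pursue the same goal. Once the display disappears, a minority may start reproducing the partner's entire selection, losers included, however well they did in practice. Their errors can produce the same average as widespread forgetting. Step 3 below therefore matters most.

1. Confirm that both groups saw the same mix of demonstrations, from zero to four tokens. Poor ones expose copying best.

2. For each student, tally winning lockers omitted (M) and empty lockers reopened (F). Plot the two rates and look for a separate cluster.

3. Mark rounds that match all four demonstrated lockers, ignoring four-token demonstrations. Separately mark rounds that avoid all four, ignoring zero-token demonstrations. Label students as copiers or avoiders when the pattern covers at least half their eligible rounds. Compare the proportions between groups, inspect the distribution and vary the threshold.

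4. Check luck. With N lockers, k picks and h demonstrated wins, a student who retains only the wins and guesses the rest matches with probability 1/C(N−h, k−h), where C counts combinations. With two wins in your task, that is 1/153.

5. Graph errors against the partner's success. Copiers err most after bad demonstrations and never after perfect ones, whereas students who forget wins omit some even then.

6. Compute expected tokens lost as (1−p)M + pF, with p the chance of a token in an undemonstrated locker. Give the group difference for everyone, then without copiers. A collapsing gap implicates that subgroup, but treat this as description, since the condition influences who gets removed.

Hold off on your draft's label until then. Copiers could be saving effort, treating the game as a recall test or remembering lockers without their contents. To tell these apart, ask about their aims and probe locations and contents separately.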